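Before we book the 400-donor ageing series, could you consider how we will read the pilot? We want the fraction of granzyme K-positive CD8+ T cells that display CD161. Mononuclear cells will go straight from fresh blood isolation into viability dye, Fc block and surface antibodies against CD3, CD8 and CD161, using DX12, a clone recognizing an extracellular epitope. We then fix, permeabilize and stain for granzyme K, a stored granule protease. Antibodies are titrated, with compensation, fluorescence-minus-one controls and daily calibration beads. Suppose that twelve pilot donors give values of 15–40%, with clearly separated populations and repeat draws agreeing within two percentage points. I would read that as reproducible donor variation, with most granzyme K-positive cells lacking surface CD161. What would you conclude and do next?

Let's see whether cells that really display CD161 could come out looking negative this consistently, because agreement between draws would not expose a systematic loss. Fixation damaging the epitope is one candidate, but DX12 binds the outside of living cells before they meet fixative. Permeabilization could weaken the bound fluorophore, yet a serious loss should collapse the separation, and you have distinct populations with titrated antibodies and fluorescence-minus-one controls. Downregulation during culture or selective loss on thawing can go too, since these cells experience neither.

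Could the denominator be wrong instead? Granzyme K is stored, so it needs no stimulation or secretion block to be seen. Dead cells or sticky monocytes might pad the granzyme-positive, CD161-negative quadrant, but viability dye, Fc block and CD3 gating address that, and CD3 also excludes NK cells. Spillover is covered by your compensation and gating controls.

Then there is the possibility that the donor differences are really differences between staining days. That is something the repeat draws do test. Independent samples agree within two points while donors span twenty-five, and the beads track the instrument, so handling noise is a poor explanation.

Biologically, I know that CD161-bright CD8 cells in blood are largely MAIT cells, which commonly carry granzyme K, and that many conventional memory cells carry granzyme K without CD161. A positive minority is therefore what I would expect. Changes in either population could move your fraction with age, but that would be a real change in the quantity you set out to measure, and your reading makes no claim about lineage or mechanism.

None of these alternatives holds up against the design, so I am confident in your interpretation. In these twelve donors, the fraction varies reproducibly, and roughly 60–85% of granzyme K-positive CD8+ T cells lack detectable surface CD161. Whether it tracks age is for the larger series to answer. Book the 400 donors and run the protocol as piloted.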